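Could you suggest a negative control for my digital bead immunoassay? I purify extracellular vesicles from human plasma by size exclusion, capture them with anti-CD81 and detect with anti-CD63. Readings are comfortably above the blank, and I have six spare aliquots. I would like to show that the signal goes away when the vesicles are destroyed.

Most people would reach for Tween-20, but at 15% it can nearly triple the signal, probably by making extra fragments that carry both markers. Instead, sonicate a detergent-free aliquot for about 20 minutes, keeping it cool. Assay it beside a blank and an equal untreated input, then compute (treated − blank)/(untreated − blank) from average enzymes per bead. Expect a value near zero. Evidence is limited and sonicators differ, so initially try 0, 5, 10, 20 and 30 minutes, and keep the shortest time that plateaus near background.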